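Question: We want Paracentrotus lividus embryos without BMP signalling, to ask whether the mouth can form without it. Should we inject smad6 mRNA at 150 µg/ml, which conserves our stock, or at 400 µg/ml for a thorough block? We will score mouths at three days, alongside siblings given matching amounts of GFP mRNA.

Best answer: RNA overload is the obvious concern, but your GFP siblings control for that. I would ask instead whether the inhibitor touches anything else your outcome needs, since the named target then gets blamed for both effects. In neurons, certain calcium channel blockers also shrink the voltage spike that opens other channels, probably exaggerating their own target's share of calcium entry.

Your outcome needs Nodal, which specifies the ventral ectoderm where the mouth forms. Suppress that, and you could wrongly conclude that mouths require BMP.

Start at 150. Smad6 is BMP-selective below about 180 µg/ml, expanding the ciliary band marker onecut/hnf6 only dorsally. Above about 220, it also silences Nodal targets, probably through related Smad machinery, and the marker covers the ectoderm. Bracket both ranges with your own mRNA, and score mouths only at a dose that abolishes dorsal msx while leaving ventral chordin at swimming blastula.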